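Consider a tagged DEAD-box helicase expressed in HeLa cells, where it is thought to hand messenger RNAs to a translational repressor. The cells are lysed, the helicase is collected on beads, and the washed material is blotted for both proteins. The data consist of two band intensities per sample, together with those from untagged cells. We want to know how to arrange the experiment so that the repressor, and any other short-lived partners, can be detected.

Begin with what produces the partner band. Above background, its intensity P is roughly proportional to B × f × s, where B is recovered bait, f is the fraction carrying partner at lysis, and s is the fraction of those complexes surviving handling. Thus P/B tracks f × s.

ATP turnover promotes release and lowers s. A motif II E→Q mutation suppresses turnover, which explains its appeal as a trap for Vasa. However, the mutation is present during assembly and may alter conformation, so it can also lower f or weaken the contact itself. The product can fall even if RNA stays clamped.

To leave f undisturbed, we should use full-length wild type and intervene only at lysis. Because hydrolysis needs magnesium, a chelator may raise s. This leads to a lysis buffer with 1 mM EDTA and no added magnesium or ATP, made up in 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Losses continue throughout handling, so EDTA stays for the one-hour binding at 4°C and all three washes. The beads must withstand the reductant, or B will suffer.

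Yet s also depends on which nucleotide state a partner prefers. Some require bound nucleotide and others are expelled by it. Reasoning cannot settle this, and experience with chelation is slight. We therefore add a condition with 5 mM magnesium acetate in place of EDTA, and another with magnesium plus ATP or AMP-PNP.

For the repressor, we choose the highest P/B after allowing for the untagged background, and demand that any mutant exceed it. For unknown partners, we examine bait-specific silver-stained bands and analyze both nucleotide states by mass spectrometry.

Two limits follow. Chelation removes metals needed by ribosomes and by catalysis, so such complexes and activity assays require magnesium. Also, recovery does not establish specificity, which calls for reciprocal endogenous immunoprecipitation and purified-helicase pull-downs.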